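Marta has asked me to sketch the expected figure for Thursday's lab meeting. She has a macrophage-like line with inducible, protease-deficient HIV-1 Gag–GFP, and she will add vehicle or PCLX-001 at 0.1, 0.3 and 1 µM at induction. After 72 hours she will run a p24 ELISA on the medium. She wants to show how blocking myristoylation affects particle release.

My first impulse is to draw falling bars, since budding needs myristoylation. But the ELISA detects p24 whether or not it is in a particle, and unassembled Gag can apparently escape in soluble form. I should draw rising bars, reaching perhaps three times vehicle, and label them "total supernatant p24". That height is only a guide, since it comes from a single engineered line.

Her question needs a second panel, showing pelleted Gag falling toward undetectable. I'll ask her to clear the medium at 3,000 g for 10 minutes, save some for ELISA, and pellet the rest through 20% sucrose at about 120,000 g for an hour at 4°C. She should blot equal proportions of each pellet, blot the lysates, and divide every readout by its matched vehicle.

Higher total, lower pelleted and steady cellular Gag would point to blocked assembly with soluble release. She must also check viability and clickable myristate labeling, because dying cells spill Gag and even doubling a tolerated dose can be toxic.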